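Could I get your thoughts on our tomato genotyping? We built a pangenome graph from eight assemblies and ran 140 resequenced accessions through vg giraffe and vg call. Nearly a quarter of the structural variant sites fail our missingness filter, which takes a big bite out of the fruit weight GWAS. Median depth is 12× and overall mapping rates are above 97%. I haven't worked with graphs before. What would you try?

My best bet is that 12× leaves too few informative reads at repetitive or multiallelic sites, and that filtering or merging turns these into missing genotypes. A 97% mapping rate doesn't tell you whether reads distinguish the alleles.

First tabulate missingness by site and accession, before and after filtering, then work through these:

1. If genotypes disappear during filtering, relax the thresholds. A SNP-style minimum depth of 10 is far too harsh here. For inbred accessions, try three or four reads and allow 20% missingness per site.

2. If gaps appear on merging, check that reference calls were emitted. By default, vg call omits them, so noncarriers become missing. Rerun with `-a`, using the same graph and snarls throughout, and add `-z` with a GBZ to restrict calls to its haplotypes. You can reuse your pack files, so check this early. Don't simply convert missing calls to 0/0.

3. If failures cluster at complex sites, near-identical alleles may be splitting the support. Use vcfbub to replace oversized bubbles with their nested sites where those are annotated, and Truvari collapse to combine similar alleles. Sites in pericentromeric repeats with mostly zero mapping quality may be unrecoverable.

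4. If a few accessions dominate, check their depth and ancestry. Drop those below about 5× before filtering sites. Wild relatives and introgressions may be poorly represented by eight assemblies, in which case adding published tomato assemblies should help.

Test changes on about ten accessions, ideally including short reads from your assembled lines, so you can check accuracy as well as call rate. Excess heterozygosity in inbreds is another useful warning.

For the remaining moderate gaps, impute alongside SNPs with Beagle. If vg still struggles, try PanGenie, which uses haplotype information to bridge weak evidence. Meanwhile, run the SNP GWAS and inspect the failed SVs under its peaks. Check whether missingness tracks fruit weight too, because poorer calling in small-fruited wild material can create false associations.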